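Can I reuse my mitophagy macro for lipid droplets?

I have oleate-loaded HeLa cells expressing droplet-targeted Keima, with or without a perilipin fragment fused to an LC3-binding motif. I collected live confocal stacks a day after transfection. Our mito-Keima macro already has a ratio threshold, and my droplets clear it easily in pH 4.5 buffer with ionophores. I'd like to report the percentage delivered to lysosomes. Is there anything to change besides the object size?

That percentage could be too low, particularly in your tethered cells. Packing lysosomes with lipid can weaken their acidification, leaving delivered droplets below a mitophagy threshold. With a pKa near 6.5, Keima should be about 99% in its acidic form in your buffer, but only half at pH 6.5. Your buffer test would pass either way.

What you most need is another imaging session with tagged LAMP1 and a neutral lipid stain, spectrally separated from each other and from Keima.

1. Include a fusion that cannot bind LC3, at matched expression. The perilipin fragment alone can increase fat storage.
2. Make masks from the summed Keima channels and compute background-corrected I560/I440. Replace the old threshold with the 99th percentile from neutralized cells, use it throughout, and plot whole distributions.
3. Classify droplets as free or surrounded by LAMP1 in 3D. Don't demand LysoTracker positivity, or you'll discard the same droplets Keima misses.
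4. Separately for each condition, get the positive fraction of surrounded droplets (s), free droplets (b), and all droplets (p). Your estimate is (p − b)/(s − b). If s is near b, this becomes unstable, so quote the LAMP1 counts. Your present stacks support only "percent acidified."
5. Run clamps across pH 4.5–7.5 to compare the pH around enclosed droplets. Remove any brightness correction that assumes 4.5. A starvation control won't settle this, as it boosts both acidity and autophagy.
6. Look for exocytosis. Stain unpermeabilized cells for surface LAMP1, and assay cellular and medium triglyceride after about six hours without serum. TRPML1 or SYT7 knockout should abolish the induced secretion. If lipid is leaving, your images count only what remains.

Nobody can give you a ready correction factor. The concern rests mostly on tethered cell lines and uncalibrated dyes. If your own s is high across conditions, a plain threshold will do.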